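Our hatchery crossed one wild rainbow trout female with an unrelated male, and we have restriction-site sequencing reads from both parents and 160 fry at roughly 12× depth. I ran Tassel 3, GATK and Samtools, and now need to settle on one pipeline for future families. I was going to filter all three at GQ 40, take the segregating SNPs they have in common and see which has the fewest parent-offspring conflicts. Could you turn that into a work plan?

Score each caller's whole output. A caller that overcalls heterozygotes mainly turns monomorphic sites into false rare-allele SNPs, and your intersection would discard those before you counted anything. Callers can look equally accurate at shared markers while differing tenfold or more in spurious SNPs, even under a strict GQ filter.

1. Remove unrelated or poorly sequenced fish, repeats, and sites fixed for the alternative allele.

2. Filter each output at a series of GQ cutoffs, since 40 means something different in each program. At each cutoff, retain sites called in at least about 80% of fish.

3. For the n fish called at a site, compute observed heterozygosity, Ho = heterozygotes/n, and minor allele frequency, MAF = minor allele copies/(2n).

4. Infer the cross from those values, because the parents' own calls may be wrong or missing.
   - With Ho below 0.2, assume AA×AA and count every call carrying the minor allele as an error. This is the tally your plan lacks.
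   - With Ho of 0.2–0.8 and MAF ≤0.37, assume AA×Aa and count minor-allele homozygotes and inconsistent parents.
   - With Ho of 0.2–0.8 and MAF >0.37, assume Aa×Aa and count homozygous parents.
   - With Ho above 0.8, assume AA×aa and count homozygous fry and heterozygous parents.

5. Define yield as the calls in the two middle, mappable classes. Plot monomorphic-site errors and mappable-site errors separately against yield, and AA×aa errors against that class's calls. Pick the caller and cutoff by their errors at matched yield.

6. If you go on to map, keep sites with Ho around 0.4–0.6 and consistent parents, using a wider window in small families.

Confirm that Ho clusters near 0, 0.5 and 1, that mappable MAF peaks near 0.25 and 0.5, and that linkage groups match chromosomes. False heterozygotes among fry at mappable sites will remain invisible, since heterozygotes are expected there.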